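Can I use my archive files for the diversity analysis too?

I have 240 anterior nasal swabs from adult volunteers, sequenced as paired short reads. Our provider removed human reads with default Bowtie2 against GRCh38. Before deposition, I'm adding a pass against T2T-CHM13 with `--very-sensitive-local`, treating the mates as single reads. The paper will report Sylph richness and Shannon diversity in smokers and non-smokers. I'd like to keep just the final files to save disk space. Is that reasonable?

Best answer: Keep the provider's files under controlled access. Your extra pass could take away about two-thirds of the species you detect, even though the reads were already cleaned. Rare species drop out preferentially, so Bray-Curtis dissimilarity stays small. Good retention of simulated viral reads is no reassurance either. You need to measure the effect on your swabs.

First, make two versions against T2T-CHM13. Use default end-to-end alignment for one and your unpaired `--very-sensitive-local` settings for the other. In each, retain a pair only when both mates survive.

Next comes the most important check. Run Sylph identically on both and calculate 1 − (sensitive count / default count) for each swab. Also compare Shannon diversity, which may fall, and evenness, which may rise.

Then find the consistently depleted species, using a model with filter as a fixed effect and swab as a random effect. Don't assume that the higher count is right. Short local matches may remove bacterial reads, but leftover human reads may also create false calls, and the balance is unknown.

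For clues, compare the estimated average nucleotide identity of surviving species. A fall hints at lost bacterial reads, and a rise hints at reduced human interference. This is only a heuristic, so look at several species, especially as thin evidence suggests that low-GC genomes suffer more. For lost species that matter, align the discarded reads to both bacterial and human genomes. Full-length hits spread across the bacterial genome favour real loss, whereas better human hits favour an artefact.

Report richness both ways and see whether the smoking result holds under each. Compare only identically filtered samples, reprocessing any public data you add.

Finally, deposit the sensitive T2T-CHM13 files, since default GRCh38 filtering can leave enough reads to reveal sex. Rerunning the same filter and finding nothing is circular and does not demonstrate anonymity.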